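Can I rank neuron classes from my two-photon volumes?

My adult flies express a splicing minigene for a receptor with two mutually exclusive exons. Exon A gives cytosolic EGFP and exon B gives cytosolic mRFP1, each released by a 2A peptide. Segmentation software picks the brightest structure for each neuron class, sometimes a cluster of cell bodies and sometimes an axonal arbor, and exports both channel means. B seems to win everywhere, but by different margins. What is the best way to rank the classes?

Make one ranking for cell bodies and another for terminals, and calibrate each with a second reporter whose colors are reversed.

Your software currently mixes sites that need not agree, even for soluble proteins. Larval motor terminals can show a stronger preference for the major exon than their own somata, so a class could top your ranking merely because its arbor was selected. That behavior is documented for only one gene, and it does not appear with every reporter. Treat it as a prediction to check in your adults, with no ready-made correction factor.

First, make the reversed construct. Keep EGFP and mRFP1, because the upstream fluorophore has to be free of stops when read out of frame. TagRFP-T fails that requirement.

Then collect somata and terminals for each identified class in both lines. Hold excitation wavelength, power and gain fixed. Override the brightest-object rule, which may also be selecting mRFP1 aggregates.

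For every class and compartment, take R1 as red/green from the B-red line and R2 as green/red from the B-green line. Rank by sqrt(R1 × R2), the molar B:A reporter ratio. Also inspect sqrt(R1/R2), the relative efficiency of red detection. It should be reasonably steady across classes, and imaging depth is worth checking if it isn't.

To see whether location matters, compute D = log2[(terminal B/A)/(somatic B/A)] per fly, and use two-sided tests with flies as replicates. A shift belonging to the exon has the same sign in both lines, whereas one belonging to color flips. Average the two lines' D values for the color-independent part, and halve their difference for the color part.

Crowded somata and a poorly estimated dim-channel background can fool both lines, so try a sparser driver and several background choices. Before claiming native splicing percentages or receptor localization, get endogenous RNA data or tag the isoforms. Accumulated free fluorophores establish neither.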